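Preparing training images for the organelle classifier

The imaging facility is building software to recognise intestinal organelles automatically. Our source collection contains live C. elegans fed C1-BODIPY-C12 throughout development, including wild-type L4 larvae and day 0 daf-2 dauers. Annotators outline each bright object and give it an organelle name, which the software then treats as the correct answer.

1. Sort images by stage, because a single brightness rule would teach the software errors.
2. Provisionally tag bright L4 objects as gut granules and bright day 0 daf-2 dauer objects as lipid droplets, since these predominate at the respective stages.
3. Image matching glo-4 animals with the same background, stage, dye and settings, because they lack gut granules. Persistence argues against granules, while disappearance implicates them.
4. Revise tags accordingly and mark them as approximate, since this test identifies most of the signal without certifying individual objects.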